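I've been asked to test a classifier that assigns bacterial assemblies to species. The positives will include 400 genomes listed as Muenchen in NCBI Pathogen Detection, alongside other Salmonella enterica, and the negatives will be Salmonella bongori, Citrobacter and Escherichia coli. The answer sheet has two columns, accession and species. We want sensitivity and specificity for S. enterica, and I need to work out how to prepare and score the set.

Seeing Muenchen makes me think about the stored calls. Around a twentieth of those assemblies get a different serovar from a local SeqSero2 run, Valdosta more often than not. That matters when I need a collection of one serovar or am marking a program's serovar answers. In those cases I'd retype first and investigate the conflicts.

Here, though, the answer sheet stops at species. Muenchen and Valdosta are both S. enterica, so a genome is a positive under either name. Retyping wouldn't move anything between the cells of my results table. I can prepare this like any other species benchmark.

First, I'll fix the accession list and record assembly versions, so that the test can be repeated.

Second, I'll apply the usual completeness, contamination and assembly size checks to positives and negatives alike. I'll set the limits before seeing any predictions.

Third, I'll remove genomes used to train the classifier, along with their near-identical relatives. I'll also thin out large clonal groups so that a single outbreak doesn't dominate the score.

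Fourth, I'll run the classifier with its database and threshold fixed, having decided beforehand how to count genomes it declines to identify.

Fifth, I'll calculate sensitivity as true positives divided by all S. enterica genomes, and specificity as true negatives divided by all other genomes. Each gets a binomial confidence interval. I'll also break down false positives by species, since easy negatives could hide trouble with S. bongori.

Sixth, I'll examine any species disagreements using average nucleotide identity to type strains, and describe the test set's composition so that readers know how much diversity it covers.

None of those steps needs an antigen call or a fliC tree. I'll enter the Muenchen genomes that pass the ordinary filters as S. enterica positives and run the test.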